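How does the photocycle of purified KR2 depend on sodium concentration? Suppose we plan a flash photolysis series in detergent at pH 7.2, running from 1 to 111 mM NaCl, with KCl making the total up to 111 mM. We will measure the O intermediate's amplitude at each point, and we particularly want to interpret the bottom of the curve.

At fixed protein concentration, path length and flash energy, the amplitude reflects how much O accumulates. Write it as A(n, k), where n and k are the millimolar concentrations of NaCl and KCl.

The series measures A(n, 111 − n). Reading this as a pure sodium curve requires A to be independent of k. Yet for KR2 under these conditions, A(1, 0) is barely visible, whereas A(1, 110) is a small signal. The assumption fails just where we care most.

To separate the variables, hold n fixed:

D(n) = A(n, 111 − n) − A(n, 0).

For the lowest point, this means measuring 1 mM NaCl in 50 mM Tris-HCl, pH 7.2, both with 110 mM KCl and without. D is the KCl-dependent amplitude, and it does not distinguish potassium itself from a general salt effect. Laboratories' results disagree, so determine D on your own material.

Nothing in this expression measures ions crossing a membrane, so identifying the pumped ion takes transport data. We therefore give each low-sodium point a potassium-free partner and plot both.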